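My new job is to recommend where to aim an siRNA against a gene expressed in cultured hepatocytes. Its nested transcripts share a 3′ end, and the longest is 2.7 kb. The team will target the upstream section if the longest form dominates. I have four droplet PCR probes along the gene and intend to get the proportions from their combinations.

A rushed run could make the long form look scarce and steer us away from a good target. Hexamers put regions on separate cDNAs, while one-step chemistry can drop signals from four-region assays. Either way, I'd be scoring long molecules as short.

What matters most is making cDNA with SuperScript IV and a single gene-specific primer downstream of all four sites, then partitioning it. That retains enough linkage to distinguish forms in one liver transcript family, though it lacks a head-to-head comparison. I'll use 500 ng of DNase-treated RNA with an integrity number above 9, and dilute until under 20% of droplets hold any target.

Other labs' outcomes are mixed, so I need my own check: replicates of a nearly intact synthetic long form, well below that occupancy, plus a control without reverse transcriptase. If its Poisson-corrected intact fraction falls far short of electrophoresis, I'll re-examine the standard, change priming or workflow, and repeat. When they match, I'll measure the hepatocytes and pick the site.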